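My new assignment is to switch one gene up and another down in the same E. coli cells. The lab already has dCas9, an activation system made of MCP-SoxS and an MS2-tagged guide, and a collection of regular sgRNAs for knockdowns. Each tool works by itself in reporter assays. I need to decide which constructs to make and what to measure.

Borrowing a knockdown guide from the freezer would be quickest, but it would put two unequal RNAs in competition for one protein. The regular sgRNA probably binds dCas9 more effectively, and merely expressing it could cost me most of my activation.

So my main decision is to use one MS2 scaffold for every guide. It feels odd to recruit an activator to a gene I want off, but a complex bound downstream of the promoter still represses. The activating site belongs about 81 bases upstream of the transcription start.

I also want tight promoters, modest guide levels and enough MCP-SoxS to serve both RNAs. Trimming the sgRNA spacer or adding dCas9 would probably help only partly, and excess dCas9 is toxic.

Some labs get mixed scaffolds to work, and the explanation rests on a qualitative model, so I need my own evidence. I will compare no guide, each guide and both, verifying knockdown at my chosen position. Then I will substitute a repressor with no binding site. If inducing it dents activation, I will turn its expression down.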